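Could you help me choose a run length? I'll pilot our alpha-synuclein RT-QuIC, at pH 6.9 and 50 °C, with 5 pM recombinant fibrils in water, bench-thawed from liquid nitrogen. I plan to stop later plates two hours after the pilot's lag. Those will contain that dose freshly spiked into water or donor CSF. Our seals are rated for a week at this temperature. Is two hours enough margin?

Evaporation is the usual anxiety, but your seals cover that. My concern is that the deadline comes from a stand-in prepared differently from the real samples. If preparation makes the stand-in unusually quick, slower positives get cut off and called negative.

Your pilot invites this. Water dilutions of these fibrils can rise markedly earlier after one freezing, and earlier again after five, probably because they fragment. A dose as weak as yours is most affected, so two hours may well be too little.

Time the pilot with a fresh dilution from single-use concentrate. Include that dose in seed-negative CSF from several donors. Freezing has no obvious effect in CSF, but the fluid speeds some assays and slows others, and donors can differ by hours. Book comfortably beyond the slowest replicate in either diluent, check that unseeded wells stay flat that long, and take any lag-based quantities across donors as approximate.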